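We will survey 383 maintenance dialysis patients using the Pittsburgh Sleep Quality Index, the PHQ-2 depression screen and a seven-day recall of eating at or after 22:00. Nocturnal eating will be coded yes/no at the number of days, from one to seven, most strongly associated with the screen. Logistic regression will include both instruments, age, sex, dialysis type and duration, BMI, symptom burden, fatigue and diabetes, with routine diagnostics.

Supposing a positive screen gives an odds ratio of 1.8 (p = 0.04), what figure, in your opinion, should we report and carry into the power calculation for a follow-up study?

The obvious figure is 1.8, with an implied 95% interval of roughly 1.03 to 3.2. However, the threshold will be chosen from seven candidates because it gives the strongest association. That inflates the odds ratio, and p = 0.04 could correspond to roughly 0.15 to 0.2 after allowing for the search. Routine diagnostics will not reveal this.

The 1.8 therefore does not hold as a planning figure. Prespecify a threshold or model days as an ordered outcome, and report that estimate. If you keep the search, label 1.8 exploratory, showing all seven thresholds and a permutation-corrected p-value. Power the follow-up on the smallest clinically important effect, perhaps 1.3 to 1.4, with its threshold fixed beforehand.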